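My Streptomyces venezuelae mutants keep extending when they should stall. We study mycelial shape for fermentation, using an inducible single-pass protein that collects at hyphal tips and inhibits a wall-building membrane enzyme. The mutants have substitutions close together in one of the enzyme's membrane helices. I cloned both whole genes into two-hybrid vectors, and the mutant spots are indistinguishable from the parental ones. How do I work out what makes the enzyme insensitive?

Your spots leave open the simplest explanation, which is that the inhibitor no longer gets to the tips. Whole proteins can produce normal colour even when a helix change has destroyed recruitment. This is known from a single septal system, so treat it as something to test in hyphae.

Use strains whose only enzyme gene is the mutant one in its normal chromosomal position. Label growing tips independently, for example with DivIVA, and count how many also show fluorescent inhibitor, comparing the fraction with the parent. Run a western blot to exclude a cleaved or scarce fusion.

Also make inhibitor truncations and look for a stable one that still collects at tips, however weakly and even if growth continues. The membrane span is a good first candidate. If it localizes, redo the spots with it and the whole inhibitor side by side. Follow with co-immunoprecipitation from independent cultures, expressing recovery relative to the parental enzyme.

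If marked tips lack inhibitor, the truncation binds less and uninduced hyphae look normal, impaired recruitment is the best explanation. If inhibitor stays at the tips, explore tolerance or increased activity.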